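A microbiologist would naturally assume that bacterial protein still present after cells are treated with a digestive enzyme must have been injected into them. But engulfed bacteria shelter their protein too, so cells that swallow more may merely seem to receive more injections. What survives has two sources and only one label, a hazard for any inclusive measurement.

**Exercise**

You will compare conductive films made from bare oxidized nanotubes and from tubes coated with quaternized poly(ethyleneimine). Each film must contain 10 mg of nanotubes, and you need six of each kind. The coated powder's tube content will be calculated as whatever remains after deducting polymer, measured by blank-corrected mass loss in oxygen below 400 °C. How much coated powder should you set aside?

**Solution**

The calculation assigns everything lost to one source. If a second contributes, the named component is overestimated, and anything found by difference is underestimated.

Polymer stands where injected protein did, and burnt nanotube stands for the sheltered protein. You would think the powder poorer in tubes than it is, weigh out too much, and perhaps credit the coating for conductivity supplied by extra tubes.

These coated tubes probably burn together with their polymer, despite the stability of bare ones, so apparent polymer content can be double or triple the truth. Before allocating powder, obtain nitrogen percentages by elemental analysis of the washed, dried powder, bare tubes and exact polymer derivative. The polymer fraction is f = (N_coated − N_tubes)/(N_polymer − N_tubes). Each film needs 10/(1 − f) mg. If f were 0.20, you would weigh 12.5 mg per film and set aside 75 mg, plus a handling allowance.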